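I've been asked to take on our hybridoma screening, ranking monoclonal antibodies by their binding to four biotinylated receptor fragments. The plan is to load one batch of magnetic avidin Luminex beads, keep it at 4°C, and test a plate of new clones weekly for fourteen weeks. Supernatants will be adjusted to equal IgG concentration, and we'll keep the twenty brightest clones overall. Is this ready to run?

Most people would worry that heavy secretors will outshine good binders, but equalising the IgG deals with that.

What bothers me is that a single preparation has to judge every clone, over more than three months. Biological material can keep reacting after it's put away, and chilling may only slow it. Mouse blood left on ice for a couple of hours can lose most of its plasma arginine, probably to an enzyme still at work, and the loss differs from tube to tube.

In my case the waiting material is the receptor fragments. Less stable antigens, particularly biotinylated ones, give drifting signals after weeks on refrigerated beads, probably because the protein alters. Some go up and some go down, so I can't predict the direction or rescale a whole plate. I could discard our best clone because of the week it was tested.

So the storage step has to change. Loaded beads withstand one freeze-thaw in their usual buffer, without glycerol, and I'll put single-plate aliquots at −80°C as soon as they're blocked. At 500 beads per well with 25% excess, that's 60,000 per region for each of fourteen plates, plus spares. The next day I'll compare a thawed set with a refrigerated set on triplicate dilutions of immune serum, aiming for a coefficient of variation under 10%. Any fragment that fails gets coupled fresh in small batches. For the rest, I'll thaw one set weekly and never refreeze it.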